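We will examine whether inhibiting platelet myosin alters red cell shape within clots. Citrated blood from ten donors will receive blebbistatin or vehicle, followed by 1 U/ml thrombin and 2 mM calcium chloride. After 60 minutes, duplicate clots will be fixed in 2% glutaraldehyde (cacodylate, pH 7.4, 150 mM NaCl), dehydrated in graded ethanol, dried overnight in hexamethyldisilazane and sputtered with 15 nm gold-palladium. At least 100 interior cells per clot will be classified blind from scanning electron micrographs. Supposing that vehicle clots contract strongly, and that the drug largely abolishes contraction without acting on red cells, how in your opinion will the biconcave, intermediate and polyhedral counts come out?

Vehicle clots should be rich in polyhedral cells, because platelet contraction packs the interior red cells until their faces flatten. Could shrinkage during dehydration and drying produce the same shapes? It would have to remould cells that glutaraldehyde has already cross-linked, and fixed cells mostly become smaller while keeping their form. Both arms also receive identical processing, so shrinkage is no plausible source of a large difference between them.

The expectation holds. Vehicle interiors should contain mainly polyhedral and intermediate cells, with few biconcave ones. Blebbistatin clots should contain mainly biconcave cells, some intermediate forms and few polyhedra. Average the duplicates and compare these proportions within each of the ten donors.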